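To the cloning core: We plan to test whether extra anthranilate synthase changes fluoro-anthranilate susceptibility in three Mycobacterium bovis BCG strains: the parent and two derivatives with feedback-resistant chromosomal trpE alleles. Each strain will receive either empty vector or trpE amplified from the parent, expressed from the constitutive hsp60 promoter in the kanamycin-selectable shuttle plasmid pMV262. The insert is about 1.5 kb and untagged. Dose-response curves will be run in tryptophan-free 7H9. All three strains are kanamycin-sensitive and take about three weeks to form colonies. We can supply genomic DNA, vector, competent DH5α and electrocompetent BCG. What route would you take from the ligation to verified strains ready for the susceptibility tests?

A 1.5 kb insert in pMV262 is routine cloning, and kanamycin will select in all three hosts. Putting the ligation straight into BCG would save a few days but risk three weeks on scarce or incorrect transformants, so passing through DH5α makes sense. The hsp60 promoter may be active there, although I have no strong reason to expect TrpE to prevent recovery of correct clones.

Recombination with the chromosomal trpE alleles is conceivable, but should be rare with a replicating plasmid and no selection for exchange. The empty-vector strains account for kanamycin and backbone burden. Lack of a tag is also manageable, since transcription can be measured directly.

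I take more seriously what a resistant BCG colony actually proves. Spontaneous kanamycin resistance can arise, and strong constitutive expression can favour plasmids that lose the promoter or insert while keeping the marker. Either would make extra TrpE appear to have no effect. PCR within trpE would not help, because every host already carries that gene, so verification has to be specific to the plasmid.

I would transform the ligation into DH5α, identify an insert-bearing clone and sequence the whole plasmid, then electroporate that preparation and the empty vector into each BCG strain. After overnight recovery, I would select on supplemented 7H10 with 25 µg per mL kanamycin, then expand and freeze three independent colonies per combination. I would make two checks on the cultures used for those stocks. The first is PCR with backbone primers spanning the promoter and insert, followed by sequencing of the product. The second is RT-qPCR for increased trpE transcript over the matching vector control in tryptophan-free 7H9. I am confident this route will deliver usable strains in about eight weeks, though higher enzyme activity would remain an expectation based on the transcript level.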